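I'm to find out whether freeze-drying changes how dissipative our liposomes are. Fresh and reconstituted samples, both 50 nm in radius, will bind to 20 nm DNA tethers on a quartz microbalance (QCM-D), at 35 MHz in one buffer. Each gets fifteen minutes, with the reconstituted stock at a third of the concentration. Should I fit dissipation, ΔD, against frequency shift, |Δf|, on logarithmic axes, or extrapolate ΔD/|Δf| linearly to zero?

The second route trusts a division to remove unequal binding. That works only if top and bottom change in proportion. Otherwise, whatever moves the denominator gets into the answer. I've met this in pull-downs, where captured protein is divided by recovered bait: binding can itself retain bait, so poor binders look better than they are.

My |Δf| will follow coverage, but for tethered particles ΔD is known to grow only as coverage^0.85. If the reconstituted sample binds a third as much, its ratio will be about 18% higher, and I'd blame the drying.

Extrapolation suits directly adsorbed particles, but here the ratio follows |Δf|^−0.15, with no reachable limit. So I'll take the logarithmic route. I'll zero both signals just before binding, check that both slopes are near 0.85, and fit ΔD = a|Δf|^0.85. Then I'll compare a, confirming that it holds over the range both samples cover.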